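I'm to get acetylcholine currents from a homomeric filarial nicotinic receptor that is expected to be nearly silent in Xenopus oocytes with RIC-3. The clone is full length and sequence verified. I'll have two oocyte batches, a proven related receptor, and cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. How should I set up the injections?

A faulty clone would be most people's first worry, but this one has been sequenced.

What gives me pause is having many possible aids to one process, because that invites testing them all at once. Such a shortcut assumes that no ingredient can cancel another. Extra components can unbalance a process or drain the resources it needs, and then a mixture fails despite containing something useful.

Here the process is building a receptor. A partial set of overexpressed helpers probably upsets assembly, though the added RNA might simply compete for translation. Either way, I could get flat traces and discard the very protein I need.

Accessory proteins aren't additive in oocytes, so I'll add them to RIC-3 one at a time, even the supposed partners NRA-2 and NRA-4. Receptor plus RIC-3 will be the baseline, and the proven relative the positive control. Most oocytes will go to baseline plus NRA-2, plus NRA-4, or plus EMC-6, with 12.5 ng of each cRNA in 50 nL. I'll record 12 to 15 per group with 100 µM acetylcholine, comparing groups on the same day through at least day three. After confirming the winner in the second batch, I'll keep a further helper only if it beats that single addition.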